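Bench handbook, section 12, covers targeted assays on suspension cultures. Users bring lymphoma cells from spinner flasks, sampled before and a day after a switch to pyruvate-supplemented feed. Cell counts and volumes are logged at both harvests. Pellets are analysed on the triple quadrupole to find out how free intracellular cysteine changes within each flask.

1. Extract in plain 80% methanol. Even dilute N-ethylmaleimide pulls cysteine off pyruvate, potentially concealing the entire decrease.
2. Tune transitions for 1DC and 3GC, cysteine's triose phosphate conjugates, against standards. They form irreversibly in living cells and so reflect the unbound pool.
3. Normalise to labelled standards and cell volume, then divide by each flask's baseline, because these surrogates give only relative values.
4. Monitor triose phosphates and export, since either can shift the signal.
5. Confirm that raising cystine raises the conjugates, because validation across cell types is sparse.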